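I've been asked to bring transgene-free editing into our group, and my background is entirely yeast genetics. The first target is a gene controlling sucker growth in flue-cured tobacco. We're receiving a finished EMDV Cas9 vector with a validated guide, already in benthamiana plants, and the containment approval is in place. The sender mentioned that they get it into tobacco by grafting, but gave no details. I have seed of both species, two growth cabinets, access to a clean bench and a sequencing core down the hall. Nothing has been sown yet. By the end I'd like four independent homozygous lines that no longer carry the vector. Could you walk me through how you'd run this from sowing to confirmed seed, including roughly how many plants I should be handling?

I'd graft with tobacco as the rootstock, then regenerate from its leaves. It edits better there than as the scion, probably through fuller infection. Allow 9 to 12 months.

1. Sow 20 tobacco and 20 benthamiana at 25°C, plus benthamiana fortnightly to maintain donors.
2. At about six weeks, cleft-graft healthy benthamiana shoots onto 12 tobacco, retaining rootstock leaves and a side bud. Heal for a week at 27°C and 80% humidity, then rub fresh donor sap onto two scion leaves.
3. After about five weeks, check young, symptomatic tobacco leaves by RT-PCR and sequencing.
4. Culture 100 sterilised pieces from the best leaves on MS with 1 mg/L BAP and 0.1 mg/L NAA, without selection.
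5. Root 60 shoots from separate explants without hormones. Expect an edited fraction roughly half the leaf editing frequency, apparently because infected cells regenerate poorly. Sequence both homeologues, since tobacco is allotetraploid.
6. Self eight independent mutants, preferably with all four alleles disrupted. Infected ones are usable, as seed normally loses the virus.
7. Screen 24 progeny each for homozygosity (about one in four if alleles differ at both homeologues), confirm vector absence twice by RT-PCR, and collect bagged seed from four lines.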